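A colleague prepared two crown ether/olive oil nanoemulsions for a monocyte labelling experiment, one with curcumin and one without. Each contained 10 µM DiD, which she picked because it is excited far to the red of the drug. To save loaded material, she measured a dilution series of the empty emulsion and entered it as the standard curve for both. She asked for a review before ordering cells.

The shared curve will probably underestimate the loaded droplets. Curcumin lowers DiD fluorescence when they occupy the same droplets, despite the wide spectral gap, so equal uptake would look unequal. DiR, only two carbons longer, appears essentially unaffected and is the better first candidate. Because that ranking rests on little evidence, she should prepare otherwise identical emulsions with and without curcumin for each dye. At every dilution, she should calculate (loaded − blank)/(drug-free − blank). Unless this matches 1 within the scatter between batches, each formulation needs its own curve.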